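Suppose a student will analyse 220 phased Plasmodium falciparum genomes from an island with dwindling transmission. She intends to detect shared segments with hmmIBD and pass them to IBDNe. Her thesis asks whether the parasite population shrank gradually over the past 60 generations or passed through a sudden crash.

Would a trough near generation 20 demonstrate a crash?

No. Smooth simulated declines often produce one, partly through segments from ancestors under 1.5 generations ago. Removing those greatly reduces it.

Can she filter them out?

She can't do so directly, since real segments lack known ages. A 4 cM minimum retains them because they are long.

What should she do?

Findings vary between labs, so she should simulate a smooth decline matching her study, comparing curves before and after removal. She should report the general trend, claiming a crash only with independent evidence.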